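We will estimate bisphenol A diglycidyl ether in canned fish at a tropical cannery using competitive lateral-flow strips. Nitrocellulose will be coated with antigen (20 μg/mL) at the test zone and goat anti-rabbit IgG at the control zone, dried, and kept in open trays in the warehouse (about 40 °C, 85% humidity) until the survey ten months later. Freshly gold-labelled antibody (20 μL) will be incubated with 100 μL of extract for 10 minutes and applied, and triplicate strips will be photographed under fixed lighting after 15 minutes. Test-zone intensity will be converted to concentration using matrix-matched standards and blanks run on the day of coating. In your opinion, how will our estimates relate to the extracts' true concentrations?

In a competitive strip, analyte prevents gold-labelled antibody from binding the test zone, so any loss of capture capacity reads as extra analyte. Dried proteins would usually change little over a week of refrigeration, but these strips face ten months uncovered at 40 °C and 85% humidity. Absorbed moisture and heat promote protein aggregation, chemical degradation and mould, while the membrane's wetting and flow also deteriorate. Substantial fading is likely, and even a moderate loss would make a clean extract appear positive.

The calibration cannot correct this, because the standards and blanks were run on fresh strips. Fresh conjugate and fixed lighting do not restore the coating, and triplicates share the same damage. The control zone may reveal gross failure, but its antibody need not decay at the same rate as the antigen, so normalising to it is unreliable.

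The estimates will most likely be too high, including false positives in uncontaminated extracts, and some strips may be unreadable. Strips should be sealed in foil with desiccant and stored cool, or coated shortly before use. Matrix-matched standards and blanks should then be run during the survey on strips from the same stored batch.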